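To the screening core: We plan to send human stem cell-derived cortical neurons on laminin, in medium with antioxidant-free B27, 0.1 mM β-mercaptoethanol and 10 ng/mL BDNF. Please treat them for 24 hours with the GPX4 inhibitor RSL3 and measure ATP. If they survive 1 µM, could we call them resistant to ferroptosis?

Reply: One additive would be in every well, at a hundred times that dose. In such excess, even feeble side chemistry can change the process under study. Mass spectrometrists meet this when their ammonium acetate buffer screens the attractions within a disordered protein and expands it.

Your additive, β-mercaptoethanol, can protect mouse motor neurons from RSL3 even with antioxidant-free B27, probably by scavenging radicals. Survival might therefore reflect the medium. Labs report mixed results, so for your cells this is a suspicion to test.

Please send enough of one differentiation for arms with and without the thiol, each with vehicle wells and blanks. We will confirm that the cells tolerate its removal, titrate RSL3 twofold from 2 µM to below 1 nM, and judge resistance from the curve without it.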